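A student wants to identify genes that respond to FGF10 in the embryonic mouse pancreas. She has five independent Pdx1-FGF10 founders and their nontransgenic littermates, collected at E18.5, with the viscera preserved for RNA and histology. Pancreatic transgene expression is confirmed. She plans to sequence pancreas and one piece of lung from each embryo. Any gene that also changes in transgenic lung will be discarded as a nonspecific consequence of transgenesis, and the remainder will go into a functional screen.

**Question 1. What could her filter do to the candidate list?**

It could remove real FGF10 targets. Developing lung briefly expresses a little Pdx1, and FGF10 apparently sustains the cells that do so. Lung can therefore produce and respond to the transgene product late in gestation, with malformation expected in about half of founders. Responses shared by both organs would be discarded. Because sometimes only one lobe is affected, the losses would also depend on which piece she cut.

**Question 2. What should she do before sequencing?**

She should drop the lung filter and compare transgenic pancreas with nontransgenic littermate pancreas. To learn which other tissues are involved, she should take these steps.

1. List developmentally related organs that respond to FGF10, using receptor patterns and knockout phenotypes.
2. Examine their wild-type buds for faint PDX1, including lung at E12.5. Its absence later is no assurance.
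3. Retain those organs from all five prenatal founders, along with stomach and duodenum, and inspect lungs for oversized lobes and widely spaced branch tips.
4. Above all, sample each lung lobe and record it individually.
5. Establish local production by transgene-specific RT-PCR and in situ hybridization through several planes, since small clusters can supply protein to a wide area.
6. Score everything against nontransgenic littermates. Even an ordinary-looking transgenic lobe may have had earlier exposure.

**Question 3. How should she interpret that survey?**

Lung involvement in multiple independent founders points to the construct. For frequency p and n founders, the probability of at least one occurrence is 1 − (1 − p)^n. With p near one half, her five give about 97%, so her proposed reference very probably includes an affected animal. That frequency is loosely established and describes malformation, so RNA results may differ.

She should also co-stain for FGF10 and PDX1. Abnormally persistent PDX1 supports progenitor maintenance, although missing repressor elements in the promoter could contribute. No replacement reference organ can be assumed negative without testing.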